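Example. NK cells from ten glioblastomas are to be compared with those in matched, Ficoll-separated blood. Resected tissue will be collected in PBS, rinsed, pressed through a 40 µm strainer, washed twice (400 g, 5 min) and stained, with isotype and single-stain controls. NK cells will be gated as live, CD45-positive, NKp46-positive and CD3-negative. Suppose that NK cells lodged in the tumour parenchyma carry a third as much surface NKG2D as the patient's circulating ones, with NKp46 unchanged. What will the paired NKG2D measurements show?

If this comparison wrongly showed no difference despite good controls, the likeliest hidden cause would be blood carried within the specimen. Glioblastomas are vascular and often haemorrhagic, rinsing does not empty their vessels, and blood NK cells pass the same gate. Isotype and single-stain controls cannot reveal where a cell came from.

The size of that effect can be worked out. If a fraction f of the gated cells comes from blood, mean NKG2D relative to matched blood is one third plus two thirds of f. A 20% admixture gives 0.47, and even 50% gives 0.67. Bringing the ratio to 0.9, where the reduction could be overlooked, requires about 85% blood-derived cells.

As a rough estimate, a gram of rinsed tumour retaining 20–50 µl of blood, at 200 NK cells per µl, carries 4,000–10,000 circulating NK cells. The same gram plausibly contains ten million or more leukocytes, mostly myeloid. Even if only 0.5–1% are NK cells, that is 50,000–100,000 or more. Pressing will recover lodged cells less completely than blood cells, but lymphocytes are released fairly readily. Blood should therefore usually contribute a minority, although it could dominate an unusually bloody or poorly infiltrated piece.

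A second possibility is that the different preparations alter staining. However, no protease is used that could clip NKG2D or NKp46, and neither Ficoll nor brief washing is likely to shift NKG2D anywhere near threefold. Because NKp46 is unchanged, the gate will also retain the affected cells.

The paired measurements should show clearly lower NKG2D on tumour-derived NK cells in most or all patients, with similar NKp46. Background-corrected intensity will probably be roughly a third to a half of the blood value. Residual blood may add an NKG2D-bright shoulder and narrow the gap in some specimens, but it is unlikely to conceal the reduction.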